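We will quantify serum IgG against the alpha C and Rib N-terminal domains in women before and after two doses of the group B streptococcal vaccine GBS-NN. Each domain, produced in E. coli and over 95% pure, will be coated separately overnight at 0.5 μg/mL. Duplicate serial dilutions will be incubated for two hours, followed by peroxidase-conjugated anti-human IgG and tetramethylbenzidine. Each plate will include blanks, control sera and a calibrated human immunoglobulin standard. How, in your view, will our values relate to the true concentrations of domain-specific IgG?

In an indirect ELISA, the immobilized domain captures antibody, and the conjugate reports how much IgG remains after washing. Reading serial dilutions against a calibrated standard converts that signal to concentration, provided the sample and standard curves are parallel.

One might wonder about antibodies to residual E. coli protein, which most adults carry. At over 95% purity, however, contaminants total under 25 ng/mL of coating solution, usually spread among many proteins. They might add a little to the lowest baseline readings, but are unlikely to rival a vaccine response to the dominant coated antigen.

Your values should therefore track the true concentrations of IgG binding each domain well, and support comparisons before and after vaccination. As with any such ELISA, the absolute scale depends on the standard's assigned value, and very weakly binding antibodies are underrepresented. Use dilutions within the curve's working range, run each woman's samples on the same plate, and report geometric mean concentrations and fold rises for each domain. The design is suitable as it stands.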